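Two hours after meeting inactivated virus, a mangabey's blood cells are already making interferon. The response soon fades, and whatever has been secreted is lost to staining. Block secretion late, and you may call a responsive animal unresponsive.

Now consider fish tanks given low doses of antibiotics. The water's bacterial community shifts, yet resembles controls soon after dosing stops, possibly because water exchange flushes the evidence away. In both cases, a real response leaves little trace for a latecomer.

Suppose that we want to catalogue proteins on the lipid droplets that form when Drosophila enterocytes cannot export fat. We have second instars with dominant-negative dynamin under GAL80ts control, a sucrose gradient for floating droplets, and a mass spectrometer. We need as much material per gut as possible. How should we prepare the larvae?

You get one collection from an induced process, and you may assume that waiting increases the yield. But cells consume what they store. Our droplets are like the interferon or the altered community: collect late, and we may recover little, and catalogue leftovers as though they represented retention.

Here the window is known from imaging. Droplets increase by three hours, crowd the posterior midgut by six, and are strongly reduced by 24, perhaps because uptake fails too. So rear the larvae at 18°C, give them about six hours on prewarmed food at 29°C, and check siblings with Nile red. For more material, dissect more larvae in staggered six-hour batches.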